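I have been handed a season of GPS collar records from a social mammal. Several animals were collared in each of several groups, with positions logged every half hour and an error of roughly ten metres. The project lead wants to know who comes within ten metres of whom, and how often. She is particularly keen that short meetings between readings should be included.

The usual approach is to fit each animal a continuous-time movement model, predict every minute, and assume that contacts can only increase. But fitted tracks can miss their own fixes, and nothing holds companions together. With my threshold so near the GPS error, a few metres of shift can erase a contact. Counting any close minute in a window may not rescue it, because successive predictions share much the same shift.

Strangers have little to lose, so I should find new links among them. Group-mates could lose more than they gain.

I therefore need two daily rates for every pair. One counts raw fixes in contact, and the other counts half-hour windows containing a predicted contact. I will tally pairs gained, lost, increased and decreased, separately within and between groups, and inspect predicted separations wherever the fixes showed contact. Where companions' contacts disappear, I will report both rates.

I will also rerun at 5 and 15 m and with other fits. Neither rate is ground truth, so I will thin simulated tracks of animals travelling together to measure missed and false contacts.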